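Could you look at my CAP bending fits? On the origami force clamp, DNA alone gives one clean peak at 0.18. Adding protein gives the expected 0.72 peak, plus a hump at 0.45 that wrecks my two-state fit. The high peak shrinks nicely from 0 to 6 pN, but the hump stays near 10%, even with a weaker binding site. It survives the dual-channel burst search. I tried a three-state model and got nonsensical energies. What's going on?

My best bet is background that needs both protein and origami, which your DNA-only control can't reveal. A real bending intermediate should respond to force and site strength, so your third state's energies are unlikely to mean anything. Measure the same labelled duplex without origami, with and without CAP, under matched conditions. If the hump is absent there, treat it as background. Otherwise, investigate dye effects, an intermediate or fast exchange.

The background's cause is uncertain. Compare burst duration and acceptor-excitation counts across the three populations in your existing files. Longer, brighter hump bursts indicate clusters. If so, lower the CAP concentration, add unlabelled nonspecific DNA (start around 10 µg/mL, checking that the 0.72 peak survives) and spin the protein stock before use. An agarose gel with and without CAP should confirm multimers.

If those bursts look like single origami, CAP may be pinning the duplex to the frame or affecting a dye. Try competitor DNA and another 50 mM salt, then move the labels if needed. Also measure CAP alone in your cAMP buffer, since fluorescent contamination would ignore force too and would call for repurification.

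For the fits, apply the same brightness and duration cuts everywhere. If the duplex is clean, fix the hump's centre, width and area across normalised CAP histograms, since a free area can absorb real signal. Calculate two-state energies from the ratio of the 0.72 and 0.18 areas only, and check that they survive varying the fixed area. Report the excluded fraction, and treat the highest-force points cautiously, because overlap matters most when the high peak is small.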